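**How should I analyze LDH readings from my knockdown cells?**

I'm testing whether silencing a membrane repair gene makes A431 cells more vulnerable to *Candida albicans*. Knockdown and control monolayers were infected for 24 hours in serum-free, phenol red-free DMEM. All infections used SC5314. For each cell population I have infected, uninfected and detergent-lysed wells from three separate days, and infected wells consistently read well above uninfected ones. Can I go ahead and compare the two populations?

**Best answer**

A quick comparison of raw absorbances could mistake a difference in cell number or spontaneous leakage for a difference in vulnerability. You have the controls to correct for both, so yes, go ahead.

The medium would concern me if you were comparing clinical vaginal isolates. Most of those form few proper hyphae in serum-free DMEM and can seem harmless, which is why they are better assayed in RPMI-1640. But all your infections used SC5314, the reference strain, which filaments and causes reproducible damage in DMEM. Your consistent signal fits that, and you have no reason to change medium or repeat the plates.

Do the usual calculation separately for each population, using its own controls from the same plate:

Cytotoxicity (%) = 100 × (infected − uninfected)/(lysed − uninfected).

Make sure the lysed readings fall within the kit's linear range. Average the technical replicates to get one value per population per day, then compare knockdown with control, paired by day. Report the difference with its confidence interval, and show the uninfected values too, so readers can see whether silencing alone makes the cells leaky.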